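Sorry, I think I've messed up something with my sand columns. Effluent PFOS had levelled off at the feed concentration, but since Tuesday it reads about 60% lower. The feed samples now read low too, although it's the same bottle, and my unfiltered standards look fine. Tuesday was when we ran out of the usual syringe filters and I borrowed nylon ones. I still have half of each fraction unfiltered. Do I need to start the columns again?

No, keep them running. The nylon filters are almost certainly the cause, as nylon sorbs PFOS and your feed reads low without ever touching the sand.

1. Confirm it by analysing the feed with and without nylon filtration. The unfiltered portion should read normally. If both are low, check the bottle against fresh feed.
2. Rerun your saved halves from Tuesday onwards, centrifuging in polypropylene tubes instead of filtering. Include one earlier fraction to check that the methods agree.
3. Carry on centrifuging, or go back to your usual filters, checking recovery on any new type.

Don't scale up the low results, because filter losses vary with the volume passed. Since you kept those halves, you probably haven't lost any data.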